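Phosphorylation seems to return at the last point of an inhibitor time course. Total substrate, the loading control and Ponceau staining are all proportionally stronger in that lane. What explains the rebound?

The rebound is most likely just more protein in that lane. Ponceau, the loading control and total substrate all rose together, so the phospho band should be stronger too, even if the inhibitor is still working fully.

Divide the background-subtracted phospho signal by total substrate in each lane, using an unsaturated exposure, and compare the last point with the earlier inhibited ones.

- If the ratio stays flat, loading explains it and there is no evidence of recovery.
- If the ratio is slightly higher, be cautious, because total substrate bands often saturate before weak phospho bands do, which inflates the ratio in a heavy lane. Check it against Ponceau normalization.
- If the ratio is clearly higher, there may be some real recovery as well, which needs confirming with equal loading.

For a clean figure, rerun the same lysates after measuring protein by BCA or Bradford, loading about 15 to 20 µg per lane. If they are already in sample buffer, scale the volumes from the Ponceau signal. Include a half load of the last sample, which should give about half the signal if detection is linear.

If you loaded equal volumes, the last sample may simply have contained more cells after growing for longer. Next time, match protein concentrations before adding sample buffer, and harvest a vehicle control alongside the last time point.

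Only if the rebound survives equal loading would I look at inhibitor loss or pathway feedback. Adding fresh inhibitor an hour before the last harvest is a useful first test, since renewed suppression suggests that the drug was running out.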